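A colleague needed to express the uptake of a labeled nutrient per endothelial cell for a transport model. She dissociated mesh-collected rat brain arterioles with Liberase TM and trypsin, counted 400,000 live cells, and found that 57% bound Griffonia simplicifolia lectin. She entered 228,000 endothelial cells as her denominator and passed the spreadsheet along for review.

Counting lectin-positive cells as endothelium follows mouse brain practice, but in these rat digests the lectin probably marks smooth muscle and misses endothelium. Her denominator could be at least twice the true number, making uptake per cell correspondingly low. Because findings differ between laboratories, she should co-stain an aliquot with lectin, anti-CD31 and anti-CD11b in separate colors and check whether lectin and CD31 label different cells. She should then multiply 400,000 by the CD31-positive, CD11b-negative fraction of live singlets and recalculate uptake. Meanwhile, the 228,000 cells are presumptive smooth muscle.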